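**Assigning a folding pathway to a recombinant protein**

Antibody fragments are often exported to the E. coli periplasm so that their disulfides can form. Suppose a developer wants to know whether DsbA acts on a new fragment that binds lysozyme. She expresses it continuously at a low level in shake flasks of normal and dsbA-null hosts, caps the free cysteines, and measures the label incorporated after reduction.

Flask cultures alone cannot exclude a role for DsbA. When oxygen is plentiful, some exported proteins acquire disulfides without the enzyme. If that takes minutes and the cells double in an hour, roughly nine-tenths of the fragment will be oxidized even in the mutant. Equal aeration leaves this masking intact.

The informative design has four cultures. Grow each host in a screw-cap tube filled to the brim and sealed, and each in an aerated flask. Start dilute, so that most of the fragment is made after oxygen has dropped. Harvest during growth, mixing nine volumes of culture with one of ice-cold 100% (w/v) trichloroacetic acid as soon as the cap comes off. Measure label per unit of fragment, and divide the normal host's value by the mutant's separately for tubes and flasks.

A ratio that rises in the tubes points to a DsbA substrate, although the fragment may still oxidize adequately without DsbA in air. The effect is documented for few proteins, so follow native OmpA as a control. It should lose the most label in the sealed mutant.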